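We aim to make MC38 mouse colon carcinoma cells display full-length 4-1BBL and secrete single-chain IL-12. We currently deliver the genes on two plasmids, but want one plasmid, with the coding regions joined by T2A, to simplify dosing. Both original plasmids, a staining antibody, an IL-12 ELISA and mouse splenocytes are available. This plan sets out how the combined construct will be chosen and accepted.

The primary candidate will encode 4-1BBL first. Putting it last would spare its receptor-binding C-terminus the T2A remnant, but this type II protein can almost vanish from the surface when it follows IL-12, even while secretion looks normal.

The order will be Kozak sequence, ligand without its stop codon, T2A, and IL-12 with the final stop. The ligand will keep its signal anchor and receive no signal peptide. IL-12 will keep the p40 signal peptide and omit that of p35.

Because the evidence for this order effect is narrow, we will also build the reverse order and compare both with the two-plasmid mixture at equal total DNA mass. At about 48 hours, we will measure ligand-positive intact cells by flow cytometry and supernatant IL-12 by ELISA. Losing either product will disqualify a construct.

Splenocyte IFNγ in co-culture will be a secondary endpoint. A weak response will prompt an immunoblot for uncleaved protein. It will not alone exclude a well-expressed construct, since co-culture potency may not predict benefit in animals.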